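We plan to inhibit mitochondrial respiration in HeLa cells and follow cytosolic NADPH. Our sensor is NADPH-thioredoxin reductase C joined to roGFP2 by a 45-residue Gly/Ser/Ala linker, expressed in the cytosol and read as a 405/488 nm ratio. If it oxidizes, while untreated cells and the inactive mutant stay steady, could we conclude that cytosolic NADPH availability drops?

Uneven expression worries most people, but your ratio cancels differences in sensor amount. A long-linked fusion in a mitochondrial experiment also raises the question of delivery, since a well-made protein can be misread if it never reaches its workplace. That failure needs a boundary to cross. When this sensor is sent to mitochondria, the 45-residue linker leaves it outside, for unknown reasons, and should be shortened to 30.

In your experiment, only the inhibitor needs to reach mitochondria. The sensor works in the cytosol, where it is translated, and the long linker performs well there. Your result would therefore support a drop in cytosolic NADPH availability. Calibrate as usual, and use the 45-residue construct as it stands.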